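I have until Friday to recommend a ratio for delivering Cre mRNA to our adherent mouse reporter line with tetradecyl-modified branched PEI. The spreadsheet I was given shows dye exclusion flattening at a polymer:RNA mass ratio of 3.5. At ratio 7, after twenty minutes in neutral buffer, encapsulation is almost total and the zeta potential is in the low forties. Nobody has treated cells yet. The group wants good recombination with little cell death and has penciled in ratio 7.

What do these numbers actually tell me? The RNA is bound and the particles are positive. They do not tell me whether the particles stay separate, and with a greasy polycation that can require extra polymer. I cannot call 7 the gentle option until I know its diameter.

If it forms micron clumps, they will probably fall onto the cells. Stokes' law gives v = Δρgd²/(18η), using excess density, gravitational acceleration, diameter and viscosity. At the same density, a particle four times wider falls sixteen times faster. Ratio 7 could then express more and kill more than a mixture with far more polymer.

I will make 7, 14 and 28, covering two to eight times the binding point, with RNA held constant. Light scattering comes first, at the full twenty minutes and again after dilution into medium. A decent polydispersity value will not reassure me if the diameter is huge. Matching wells will give me viability.

For any ratio that clumps, I need to change size without changing polymer dose. Mixing near pH 5.4 should help by protonating more amines. If diameter drops and the cells recover, I have a case against the aggregates. I will need wells with just buffer and just polymer to interpret that.

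I will also photograph labeled RNA at around 4, 8 and 24 hours, looking for coarse puncta and early uptake as signs of settling.

My recommendation will rest on the recombined fraction among dispersed, well-tolerated preparations. A cell only needs to recombine once, so extra expression may add little. If 7 aggregates, I will try 14 ahead of the acidic recipe, which might sacrifice activity.

I should tell the group that this reasoning rests on thin evidence, that settling is inferred, and that pH may have other effects. If everything is dispersed, free polymer becomes my main toxicity suspect.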